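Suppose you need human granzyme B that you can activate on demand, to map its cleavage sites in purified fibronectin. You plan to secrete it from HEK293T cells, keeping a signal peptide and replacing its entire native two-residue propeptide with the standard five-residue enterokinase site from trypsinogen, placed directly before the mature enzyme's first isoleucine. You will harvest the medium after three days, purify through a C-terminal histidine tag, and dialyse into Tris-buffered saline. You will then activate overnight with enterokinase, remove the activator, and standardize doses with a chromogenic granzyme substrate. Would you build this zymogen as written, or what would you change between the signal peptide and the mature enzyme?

Granzyme B becomes active when the free amino group of its first isoleucine tucks into the protein and forms a salt bridge. The construct therefore has to mask that group during production and expose it exactly on demand. Enterokinase cuts after the lysine of DDDDK, leaving the native IIGG terminus, and an isoleucine following that lysine is just what it encounters in trypsinogen.

Secreted protein need not be intact zymogen, so the upstream junction deserves a thought. Signal peptidase depends mainly on small residues at positions minus one and minus three, which you retain, and acidic residues after the cut are generally tolerated. There is no clear need for a spacer. Removing Gly-Glu also eliminates the normal single-step activation by cathepsin C. A trypsin-like protease might open some molecules during three days of culture, but the four aspartates discourage such cleavage. Self-activation is unlikely too, because granzyme B prefers sequences such as IEPD, and cutting after any of these aspartates would leave the blocking lysine attached.

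The histidine tag will collect activatable and misprocessed molecules alike, so protein concentration could overstate the useful enzyme. Your chromogenic standardization handles that by dosing on activity. Tris-buffered saline is compatible with overnight activation, and the C-terminal tag leaves the new amino terminus unobstructed.

Finally, fibronectin fragments report every protease present, whereas the chromogenic substrate reports granzyme. Activator carryover could separate those two readings, but you already remove it, and mapping distinguishes its cuts after lysine or arginine from the expected granzyme cuts after aspartate. That gives no reason to redesign the junction.

Build it as written, with the signal peptide followed directly by DDDDK and the mature IIGG sequence. I am fairly confident this will give you a secreted zymogen that enterokinase activates correctly.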